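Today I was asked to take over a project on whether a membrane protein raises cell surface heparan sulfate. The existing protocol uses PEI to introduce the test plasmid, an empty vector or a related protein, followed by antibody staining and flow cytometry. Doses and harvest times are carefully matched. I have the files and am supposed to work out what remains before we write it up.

What worries me is the baseline. PEI pulls heparan sulfate off the surface by promoting uptake, and our protein might counter that while its relative cannot. Careful matching would leave this false increase intact.

I will repeat the set with Lipofectamine beside PEI, at similar surface expression, and keep some cells untouched. Those cells tell me whether the lipid itself lowers staining, which would disqualify it. I will write "raises" only if our protein beats the controls and untouched cells both ways. Movement back toward untouched levels, only under PEI, points to protection.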